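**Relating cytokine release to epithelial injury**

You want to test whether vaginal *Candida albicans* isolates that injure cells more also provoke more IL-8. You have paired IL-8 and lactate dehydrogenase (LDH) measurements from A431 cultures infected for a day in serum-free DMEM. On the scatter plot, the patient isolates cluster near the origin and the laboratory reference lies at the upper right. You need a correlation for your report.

Collect new supernatants from infections in serum-free, phenol red-free RPMI-1640 before fitting anything.

**Likely cause.** Both signals depend on candidalysin from hyphae, and most vaginal isolates hardly progress beyond germ tubes in serum-free DMEM. Low IL-8 therefore cannot independently confirm that they are harmless. The reference filaments anyway and could create your entire correlation.

**Remedy.** Deprive confluent cells of serum overnight in RPMI. Use the serum-free, dye-free formulation for both the medium change and the inoculum, allowing one yeast per 100 cells, or 500 for 5 × 10⁴ cells. Leave serum out, because it contributes LDH and promotes clumps. After 24 hours at 37°C in 5% CO₂, spin gently and measure both markers. Express LDH as 100 × (isolate − uninfected)/(reference − uninfected) within each plate. Correlate isolate means from independent runs, omitting the reference.

**Verification.** Uninfected layers should remain intact, and most isolates should show hyphae and repeatable damage, typically a tenth to a third of the reference's. This advice rests on one cell line, so compare media yourself for other epithelia.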